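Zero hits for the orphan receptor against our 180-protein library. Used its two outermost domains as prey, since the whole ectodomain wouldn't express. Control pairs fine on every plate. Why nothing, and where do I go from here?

My best bet is that the binding site isn't in your two domains, or isn't complete there. The controls show that the assay works, but say nothing about this prey. I'd consider these causes, in order:

1. The truncation removed something essential. Ligands can bind further down, across a domain junction or only to a receptor dimer. Make overlapping pieces of three or four domains covering the ectodomain, plus the longest truncation that will secrete.

2. The partner isn't in the library in working form. With only 180 proteins, zero hits is quite an ordinary result. Check which baits loaded poorly, and add candidates from the cells your receptor normally contacts, including secreted proteins and both chains of heterodimers.

3. The prey is misfolded or too dilute. Compare its reporter activity with your control preys, and look for aggregates by sizing column or nonreducing western. Concentrate it if it's weak, or redraw the boundaries from an AlphaFold model, keeping disulphide pairs together and a few spare residues at each end. If it's monomeric, multimerise it, or you'll miss weak binding.

Check the prey and bait loading first, since that takes only a day or two. Then stain a few biologically plausible cell types with fluorescent multimers of your existing fragment, alongside an irrelevant protein with the same tags. Specific staining says the fragment works and points to a gap in the library, although a blank won't settle it.

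Meanwhile, test the new constructs in 2 ml transfections and rescreen with those that secrete, as both bait and prey if you can. Give the whole ectodomain another try with a different signal peptide, a shifted C-terminal boundary and culture at 32 degrees. Even a poor yield may be enough as bait, because capture concentrates it on the plate.

If good constructs covering the whole ectodomain still find nothing, move beyond this library. A CRISPR knockout screen on a cell line that stains can reveal multipass proteins, complexes and glycan ligands. If nothing stains, try a membrane protein overexpression screen.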